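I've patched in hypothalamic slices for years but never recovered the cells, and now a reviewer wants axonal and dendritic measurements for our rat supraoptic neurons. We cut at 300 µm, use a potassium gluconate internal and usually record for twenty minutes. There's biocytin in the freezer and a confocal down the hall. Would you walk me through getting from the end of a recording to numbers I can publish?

Add 0.2% biocytin to your internal and recheck the osmolarity. Twenty minutes is enough to fill. Patch one cell per slice, at least 50 µm deep, then withdraw slowly until the membrane reseals so the soma stays behind. Sketch the slice's orientation, allow another 15 minutes in ACSF, and fix overnight in 4% paraformaldehyde at 4 °C.

Wash three times in PBS, then incubate in fluorescent streptavidin at 1:500 with 0.5% Triton for 24 to 48 hours at 4 °C. Co-stain for oxytocin and vasopressin if identity matters. Wash well and mount cell side up in nonhardening medium, with a 300 µm spacer to prevent squashing.

Take a 10× overview, then tiled 40× stacks at about 0.3 µm per pixel with 0.5 to 1 µm steps. Trace in Fiji's free SNT plugin, blind to group, and export lengths, branch counts and Sholl profiles. Expect one to three thick dendrites and a thinner axon, often arising from a dendrite. Paraventricular vasopressin cells can have several axon-like processes. That's less certain in the supraoptic nucleus, but follow each process to its end before naming it, and count extra axon-like or ambiguous beaded ones separately so they don't inflate dendritic length. DAB is the alternative if you need permanent slides, though dehydration shrinks them considerably.

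Set exclusion rules for faint fills and cut dendrites beforehand, and account for animal in the statistics. Around 10 to 15 cells from at least five rats per group is a reasonable start. Most axons will be cut, so report their origin and length within the slice.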